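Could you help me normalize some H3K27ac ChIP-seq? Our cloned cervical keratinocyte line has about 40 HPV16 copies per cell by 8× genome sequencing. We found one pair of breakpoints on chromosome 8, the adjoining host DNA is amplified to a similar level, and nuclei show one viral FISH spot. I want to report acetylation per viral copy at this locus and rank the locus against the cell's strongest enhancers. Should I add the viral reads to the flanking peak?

Hold off until you know how many copies live there. A head-to-tail array of pure virus has only two host junctions, easily missed at 8×, and can hide within one FISH spot. Similar viral and flanking amplification does not exclude it.

1. Using the ChIP passage, run virus-probed Southern blots. Check for episomes with an enzyme that leaves HPV16 uncut, then use one that cuts it once. Without episomes, a 7.9 kb band indicates head-to-tail repeats.
2. Divide the signal in the junction bands predicted from your breakpoints by the total viral signal. This fraction, multiplied by 40, estimates the copies alternating with host DNA.
3. Check that number by fiber-FISH with separate viral and flanking colors and a counterstain. Score about a hundred virus-positive fibers, including those lacking flank, and size arrays from the highest counts because fibers break.

If both arrangements appear, report viral ChIP/input as their average. Silent copies elsewhere would dilute that enrichment, while giving chromosome 8 every viral read would inflate its total. Base your ranking on junction-spanning fragments and flanking DNA.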